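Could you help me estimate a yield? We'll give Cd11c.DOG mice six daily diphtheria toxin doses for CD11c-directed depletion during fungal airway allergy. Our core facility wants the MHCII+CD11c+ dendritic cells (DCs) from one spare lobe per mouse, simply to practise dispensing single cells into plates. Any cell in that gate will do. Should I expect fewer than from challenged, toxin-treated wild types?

Your gate combines populations that respond differently, which can conceal a large change in one. Biochemists meet this when a kinase remodels a tiny share of a protein complex and the untouched majority hides it. In your mice, CD64+ inflammatory DCs can rise enough to offset the loss of conventional DCs, so anyone judging depletion needs resolved subsets.

For that to mislead, though, the total must be standing in for one of its parts. Your facility needs only a number of cells, and an inflammatory DC fills a well as usefully as any other. Expect little or no fall in yield, sort on the ordinary broad gate, and prepare about as many plates as for controls.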